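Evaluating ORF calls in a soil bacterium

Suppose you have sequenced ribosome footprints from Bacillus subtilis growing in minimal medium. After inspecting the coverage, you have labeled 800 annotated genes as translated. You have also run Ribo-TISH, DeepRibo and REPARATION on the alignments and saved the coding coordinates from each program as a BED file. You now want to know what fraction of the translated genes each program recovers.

The customary approach credits a gene whenever a prediction touches it or ends at its stop codon, but both tests accept a small piece as the whole gene. On bacterial data, Ribo-TISH often reports short fragments nested within genes. A call spanning only the last 20 codons of a 400-codon gene still has the correct stop, and crediting such calls can inflate sensitivity roughly tenfold.

Instead, require a single prediction on the same strand to cover 70% of the gene, with the gene also covering 70% of that prediction:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

Divide the count by 800 to obtain your main sensitivity. Repeat with `-f 0.01` and `-f 0.9`, and report all three values for each program. Similar values suggest that lengths are about right. After a steep decline, inspect the genes that pass only at 1% in a genome browser, looking for fragments or overlapping neighbors.

The 70% cutoff is a convention that tolerates moderately different starts. Passing it does not validate a start site.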